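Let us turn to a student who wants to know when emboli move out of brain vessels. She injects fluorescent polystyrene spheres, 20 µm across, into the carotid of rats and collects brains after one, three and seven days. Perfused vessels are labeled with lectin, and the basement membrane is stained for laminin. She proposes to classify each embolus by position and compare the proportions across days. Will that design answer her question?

The particles are polystyrene, and a rat cannot dissolve them. That is what you should check whenever you see a rat embolism experiment lasting several days. Had she injected small fibrin clots, they might have been gone from vessels and parenchyma before her first collection, and she would have needed to sample within hours. Her spheres will still be there on day seven, so her design stands.

She goes ahead and puts each sphere in one of three classes: inside the lumen, outside the lumen but within laminin, or beyond laminin. For each rat, she divides the number in each class by the total scored, and she compares days with the rat as the unit. A brain with few or no spheres points to a failed injection and is excluded.

Is a week long enough? Expect nearly all the spheres to be inside vessels on day one, and something like half to be leaving or outside by day seven. Her schedule covers that change. Her conclusions will apply to persistent particles, and she should describe them that way.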